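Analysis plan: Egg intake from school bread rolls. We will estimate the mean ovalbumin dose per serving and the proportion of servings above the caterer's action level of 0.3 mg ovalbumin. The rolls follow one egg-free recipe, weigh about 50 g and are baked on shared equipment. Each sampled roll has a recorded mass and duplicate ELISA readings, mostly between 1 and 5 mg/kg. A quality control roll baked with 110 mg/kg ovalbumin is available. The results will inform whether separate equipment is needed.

The usual first step would be to divide all readings by the control roll's recovery and multiply by serving mass. We will not do this, because the action level corresponds to 6 mg/kg, far below the control. Recovery from baked food can fall from roughly 80% at high levels to roughly 40% at traces, even when duplicates agree. Doses could then be understated twofold, and many servings above the action level would be counted as below it. Evidence for the decline is limited to a narrow set of conditions, so we will measure recovery in these rolls.

1. We will bake a blank and references at about 3, 6, 12 and 30 mg/kg, adding diluted egg premix to the dough. True concentration will be ovalbumin added divided by baked mass.
2. Each level will be extracted several times alongside the samples. Recovery will be mean reading divided by true concentration, and a common factor will be used only where it is demonstrably flat.
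3. Otherwise, content will be c = c1 + (y − y1)(c2 − c1)/(y2 − y1), where y is the roll's reading, y1 and y2 are the bracketing reference readings, and c1 and c2 are their true concentrations.
4. An independently prepared 6 mg/kg reference will check the curve. Disagreement beyond measurement uncertainty must be resolved before doses are calculated.
5. Rolls reading below the lowest reference will not be extrapolated. We will bound the mean by assigning them first zero and then 3 mg/kg.
6. Dose will be content in mg/kg multiplied by roll mass in kg. Each roll will be converted before averaging, because the conversion may be nonlinear.
7. We will report the mean dose and the proportion above 0.3 mg, with intervals covering both sampling and calibration uncertainty. Rolls within measurement uncertainty of the action level will be counted as possible exceedances in the equipment decision.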